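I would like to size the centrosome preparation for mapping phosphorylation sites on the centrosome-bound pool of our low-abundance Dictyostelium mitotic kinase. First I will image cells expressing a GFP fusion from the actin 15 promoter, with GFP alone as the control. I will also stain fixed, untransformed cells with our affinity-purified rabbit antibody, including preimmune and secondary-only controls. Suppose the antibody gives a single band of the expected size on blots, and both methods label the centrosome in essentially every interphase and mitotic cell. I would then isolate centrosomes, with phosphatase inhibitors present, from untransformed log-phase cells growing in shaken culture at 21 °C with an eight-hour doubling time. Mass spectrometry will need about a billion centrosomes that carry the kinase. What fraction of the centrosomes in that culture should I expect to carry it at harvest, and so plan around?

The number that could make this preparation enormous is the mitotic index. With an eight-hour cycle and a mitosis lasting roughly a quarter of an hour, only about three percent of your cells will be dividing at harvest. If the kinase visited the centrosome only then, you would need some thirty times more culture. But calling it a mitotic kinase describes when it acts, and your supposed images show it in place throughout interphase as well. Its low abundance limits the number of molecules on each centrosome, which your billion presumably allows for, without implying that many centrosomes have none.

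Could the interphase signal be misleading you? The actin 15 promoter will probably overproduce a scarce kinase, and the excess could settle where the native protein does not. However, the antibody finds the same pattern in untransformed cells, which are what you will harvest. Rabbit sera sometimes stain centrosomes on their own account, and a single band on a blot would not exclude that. Nor would clean preimmune and secondary-only controls, since neither contains the antibodies raised by immunisation. If those also recognise a permanent centrosomal component, they will label every cell, just as surplus fusion protein might. Both errors point towards constant residence.

It would be tempting to dismiss that as coincidence, but it has been seen experimentally at Dictyostelium centrosomes. A kinase that seems permanent by both methods may appear for just a few minutes per cycle at native expression. How often this occurs is unknown, and the antibody's part is not proven. Your fraction could nevertheless be near 1%, leaving a preparation sized for full occupancy a hundredfold short.

You therefore have no fraction to plan around yet. Tag the endogenous gene with mNeonGreen, doubling the tag if you need more brightness, and check that growth and mitosis match the parent strain. Then film the cells with a red tubulin marker to time the kinase's arrival and departure. The share of the eight-hour cycle that it occupies should roughly match the share of positive cells in the flask. Commit to a culture volume only once you have that number.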